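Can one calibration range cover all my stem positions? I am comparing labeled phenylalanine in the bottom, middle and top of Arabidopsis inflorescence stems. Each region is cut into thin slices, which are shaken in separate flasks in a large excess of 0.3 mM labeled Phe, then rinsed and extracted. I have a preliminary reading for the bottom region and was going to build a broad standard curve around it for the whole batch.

The usual approach is to build one broad curve around a preliminary extract, and its weakness is that the extract may not represent the other tissues. That matters when a whole stem drinks through its cut end. The lignifying base then gets the Phe first and apparently consumes much of it, leaving the tissue above with some 20–30 times less free label.

Your regions, however, are sliced before labeling and incubated in separate flasks. Each meets the same solution directly, and no basal tissue lies between the feed and the top slices. You have no reason to shift the upper-stem standards down twentyfold, so go ahead with the shared curve.

Prepare standards on both sides of your preliminary reading, cover unlabeled Phe as well, and keep slice thickness, incubation time and rinsing consistent. Report nmol/g fresh weight and enrichment, calculated as labeled/(labeled + unlabeled). Dilute and rerun anything above the highest standard. Any differences among regions can be read as differences in their own uptake and metabolism under these conditions.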